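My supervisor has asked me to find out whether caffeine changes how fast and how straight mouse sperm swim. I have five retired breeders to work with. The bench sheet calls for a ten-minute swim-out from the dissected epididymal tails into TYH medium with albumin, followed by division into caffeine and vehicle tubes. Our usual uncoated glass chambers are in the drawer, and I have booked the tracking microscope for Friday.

Do I need anything beyond the chambers we already have? I would if these sperm had been ejaculated. After mating, mouse sperm tend to cling to glass by their heads regardless of albumin, and their beating tails can get them counted as swimmers that make little progress. A drug that loosened their grip could then appear to speed them up. For that material I would need a nonstick surface checked with a fresh ejaculated sample.

My sheet specifies an epididymal swim-out, though. These cells have had no contact with the accessory gland fluids that probably cause the clinging, and albumin normally keeps nearly all of them free. The usual glass will do.

I'll warm everything to 37°C and stagger the additions so that each tube has the same exposure time. I'll alternate which treatment gets filmed first, record several fields with identical settings and skim the tracks as I always do, dropping any stray attached cell. My result will be the caffeine-minus-vehicle difference in velocity and linearity within each of the five males.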